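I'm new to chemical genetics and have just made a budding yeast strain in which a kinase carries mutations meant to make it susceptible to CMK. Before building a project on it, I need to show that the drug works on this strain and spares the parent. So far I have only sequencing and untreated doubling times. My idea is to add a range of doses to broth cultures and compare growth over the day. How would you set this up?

I would put the drug in agar. In broth, one dose can inhibit the kinase within minutes and then start wearing off about a cell cycle later, so a responsive strain may produce a normal curve. On a plate, that strain can stay inhibited for days, possibly because a few cells share a large supply of drug.

Make YPD plates with 10 µM CMK and others with 0.1% DMSO. Equalize mutant and parent densities, then spot threefold dilutions on both, going far enough to get single colonies. Allow two to three days at 30°C. You want the mutant to grow worse than on its own solvent plate, with no change in the parent. Expect little growth if the kinase is essential, and perhaps just smaller colonies otherwise.

For direct evidence, blot a phosphorylated substrate before and 15 minutes after giving log-phase cells 20 µM CMK. If you need longer, try fresh doses every 20–30 minutes in both strains.

Experience varies between labs, and some strains do arrest in broth, so compare both formats and follow your substrate for 90 minutes.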